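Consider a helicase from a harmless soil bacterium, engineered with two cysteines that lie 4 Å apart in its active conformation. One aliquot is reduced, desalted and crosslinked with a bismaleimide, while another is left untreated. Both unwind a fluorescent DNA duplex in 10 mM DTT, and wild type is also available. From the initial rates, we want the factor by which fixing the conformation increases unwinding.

Let free molecules have activity U and locked molecules activity L. We seek R = L/U. Cysteines this close can spontaneously form a disulfide that apparently tolerates routine DTT, so expect a fraction f of the untreated aliquot to be locked already. If activities add and both locks work equally well, its activity is

A = fL + (1 − f)U.

With a fully crosslinked reference, the observed activation is

L/A = 1/[f + (1 − f)/R] ≤ 1/f.

Thus f = 0.5 limits the result to twofold, however large R is. Recovering R requires driving f toward zero.

DTT opens disulfides but spares bismaleimide links, and any inhibition affecting both samples proportionally cancels in A/L. Therefore, measure A/L at 0, 10, 25, 50, 100 and 150 mM fresh DTT, including wild type to reveal general inhibition. Choose the lowest concentration and incubation time reaching a low plateau, and maintain that concentration during both assays. There, L/A estimates R.

The disulfide explanation is inferred from a single helicase, so confirm that f is negligible by acid quenching, denaturing alkylation and mass spectrometry.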